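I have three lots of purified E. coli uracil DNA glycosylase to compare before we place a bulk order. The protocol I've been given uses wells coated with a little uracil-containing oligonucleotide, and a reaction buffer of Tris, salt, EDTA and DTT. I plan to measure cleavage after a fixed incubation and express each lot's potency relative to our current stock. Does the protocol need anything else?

The obvious approach is to dilute each lot serially in the listed buffer and compare the curves. Is there any reason that would mislead me?

I know immobilized substrate can give false lows with crude material. HepG2 nuclear extract contains something that stops its own glycosylase from working on the bound DNA, and extra extract only lowers the cleavage. For those samples I would put 1 µg/ml herring sperm DNA in every well, standards included.

But all my tubes contain purified enzyme. No extract enters the reaction at any point, and purified UDG works with or without herring sperm DNA. Adding it would gain me nothing, and a lot that reproducibly reads low here really is less active under these conditions.

I'll run twofold dilutions of the three lots and our stock in triplicate on one plate, with enzyme-free and uracil-free controls. Relative potency will be each lot's slope in the linear region divided by the stock's slope. I'm going ahead with the buffer as written.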